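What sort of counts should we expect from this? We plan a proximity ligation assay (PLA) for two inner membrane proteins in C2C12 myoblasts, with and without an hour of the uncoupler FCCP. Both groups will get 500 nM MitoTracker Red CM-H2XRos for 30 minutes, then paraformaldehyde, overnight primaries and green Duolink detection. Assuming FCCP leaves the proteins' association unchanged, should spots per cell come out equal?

Your groups are offered the same amount of a marker, but the treatment controls how much they accumulate. A shared preparation step reliably drops out of a comparison only if it affects both sides alike. If the marker interferes with the readout, unequal uptake could produce a difference by itself.

FCCP collapses the membrane potential that draws this dye into mitochondria, so your controls should load more heavily. If spot loss follows uptake, they would lose more, and FCCP would seem to promote association. That direction is a guess, since neither the cause of the loss nor its dependence on uptake is known, but you can't rely on equal counts.

The practical point is that loading MitoTracker Red CM-H2XRos before fixation can lower the PLA count. Seed two sets for each treatment and process them side by side. Count only the set without dye, thresholding against dye-free negative controls. Stain the other to show location, expecting poor labelling after FCCP. For that reason, measure mitochondrial content by immunofluorescence on extra coverslips, rather than from the stained set as you normally could.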